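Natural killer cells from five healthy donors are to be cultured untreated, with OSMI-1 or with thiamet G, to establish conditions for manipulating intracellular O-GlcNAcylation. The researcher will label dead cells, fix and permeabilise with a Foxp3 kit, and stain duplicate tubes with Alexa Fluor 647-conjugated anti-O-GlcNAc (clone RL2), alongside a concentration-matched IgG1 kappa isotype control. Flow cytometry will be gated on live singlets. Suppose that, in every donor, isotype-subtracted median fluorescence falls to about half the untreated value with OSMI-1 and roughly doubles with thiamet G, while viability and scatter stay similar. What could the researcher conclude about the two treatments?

I start with what RL2 needs in order to work. It was raised against nuclear pore material from rat liver and recognises O-GlcNAc on a range of nuclear and cytoplasmic proteins. It therefore relies on those proteins being present, retained and accessible. Human NK cells carry the same conserved modification, and a Foxp3 kit is designed to fix lymphocytes while letting antibodies into their nuclei, so the material suits the method. RL2 does favour some sites over others, which makes it an index of O-GlcNAcylation and not a complete count.

Could I be seeing surface glycoproteins, though? Fixed whole cells keep their surface, and an isotype control would not reveal binding through RL2's own antigen-binding site. However, most surface GlcNAc sits within larger glycans that RL2 recognises poorly, and true extracellular O-GlcNAc is confined to a small set of proteins. To explain these results, that minor pool would have to supply at least half the baseline signal and respond in opposite directions to inhibitors of two nucleocytoplasmic enzymes. I find that very unlikely. A constant surface contribution would only make the measured fold changes smaller than the real ones.

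I also wonder whether the treatments simply change cell size or nonspecific staining. A twofold change in protein per cell should show up in scatter, which is similar across conditions. Dead cells are excluded, and isotype subtraction accounts reasonably for autofluorescence and general stickiness.

I would conclude that, at the doses and times used, OSMI-1 lowers and thiamet G raises intracellular O-GlcNAcylation in NK cells from all five donors, without evident loss of viability. That is what inhibition of O-GlcNAc transferase and O-GlcNAcase, respectively, should do, and the conditions are suitable for further experiments. I would report the halving and doubling as changes in RL2 signal, since individual proteins may shift by different amounts.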